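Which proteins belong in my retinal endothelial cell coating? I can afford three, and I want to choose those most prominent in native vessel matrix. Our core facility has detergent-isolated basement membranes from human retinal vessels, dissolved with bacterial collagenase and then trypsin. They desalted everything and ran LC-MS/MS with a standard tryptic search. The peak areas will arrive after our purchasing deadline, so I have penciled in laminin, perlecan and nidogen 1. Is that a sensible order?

That order leaves out collagen IV, which will probably give several times the signal of nidogen 1. It is easy to write it off because collagenase cuts its triple helix into pieces that a tryptic search misses. However, its NC1 domains resist collagenase, and your core kept the whole digest. Their tryptic peptides probably explain why the signal stays strong, although that explanation is untested.

Expect collagen IV at roughly an eighth to a fifth of matrix peak area, laminins at a fifth to a quarter, and perlecan at up to a tenth. Of your four candidates, I would buy those three.

When the data arrive, remove cellular contaminants, calculate 100 × protein area / total matrix protein area, and sum the chains in each family. Check that collagen IV α1 is about twice α2. If the family looks weak, ask about undissolved material and NC1 peptide signals before dropping it.

These expectations rest on limited evidence and describe signal shares, so work out the coating's mass proportions separately with your cells.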